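When you use active learning to choose a few hundred cells to label from doublet-filtered data, selecting at the 75th percentile of prediction entropy (uncertainty) consistently trains a worse cell-type classifier than random sampling. So does selecting at the 25th percentile of maximum predicted probability. Backing away from the most uncertain cells looks like a safe way to avoid leftover doublets while keeping some benefit, but you end up worse off than with no active learning.

One untested explanation is that this narrow band misses rare types and difficult boundaries in the uncertain tail while also losing broad coverage. Alternatively, it may simply keep picking near-identical cells.

Either way, label the most uncertain cells. This procedure consistently beats random sampling, though its marker-based start may supply part of the gain.

1. Remove doublets (two cells measured as one) first.
2. Choose and label 20 starting cells by cycling through the expected types, each time taking the remaining cell with the highest mean expression of that type's known markers.
3. Train a random forest on the labeled cells, using the first 20 principal components of scaled, centered log expression (arcsinh for mass cytometry).
4. Label the 10 cells with the highest entropy across predicted class probabilities, or the lowest maximum probability. Skip any independently confirmed as doublets or debris.
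5. Retrain and repeat step 4 until your budget is spent.

The ranking is established for cleaned single-cell RNA, single-nucleus RNA and mass cytometry data with 100 to 500 reliable labels. It may not hold with heavy contamination, larger budgets or error-prone annotators, and it does not settle other cutoffs. Sampling evenly across clusters is sometimes competitive with active learning.

If you have heavy contamination or a larger budget, simulate highest-entropy, 75th-percentile and random selection on a labeled dataset with similar cell types and contamination. Give each the same 20 starting cells and your intended budget, then compare balanced accuracy on trusted held-out labels over ten splits. Use the winner, or random if they tie. If highest entropy comes last, inspect its picks for doublets and wrong labels. This simulation cannot reveal your annotator's mistakes, so have someone else review ambiguous cells.

Favor confident cells when the model supplies its own labels, and sample randomly when building test sets or estimating proportions. When choosing training cells to annotate from cleaned data, label the most uncertain ones.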